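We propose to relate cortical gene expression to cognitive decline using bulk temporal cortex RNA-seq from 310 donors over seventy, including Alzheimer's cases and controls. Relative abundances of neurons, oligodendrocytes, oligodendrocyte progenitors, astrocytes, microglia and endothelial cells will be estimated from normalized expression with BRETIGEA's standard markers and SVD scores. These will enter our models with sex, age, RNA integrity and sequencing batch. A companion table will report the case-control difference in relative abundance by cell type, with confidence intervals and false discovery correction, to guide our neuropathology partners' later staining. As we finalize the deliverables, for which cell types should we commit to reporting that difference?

BRETIGEA will return six scores whatever the tissue contains, so I need to ask whether each will track its named cell. An SVD score captures the strongest shared variation among the markers. That approximates abundance when the cell type supplies most of those transcripts.

Neurons and mature oligodendrocytes contribute plentiful, distinctive RNA, so they should be fine. Astrocytes and microglia change their expression around pathology, which blends activation with number, but their markers should still point to the right cells for staining. Endothelial cells are scarce, yet transcripts such as CLDN5 have little competing source in cortex. Degradation and batch are already covered by your covariates, and 310 donors should give useful precision.

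Oligodendrocyte progenitors are harder. They supply little of the RNA, and many genes enriched in them are also expressed by astrocytes, neurons or maturing oligodendrocytes. A gene can be highly enriched per progenitor while most of its bulk signal comes from those more numerous neighbours. In Alzheimer's disease the neighbours are themselves changing, as astrocytes become reactive and neurons decline. The progenitor score could therefore follow their response and produce a convincing case-control difference with no change in progenitor number. Narrow confidence intervals and false discovery correction would not expose that, and your partners could spend tissue staining the wrong population.

I can't be certain that this score will fail in your cohort, but I doubt it enough not to promise it. Commit to reporting differences for five types, namely neurons, oligodendrocytes, astrocytes, microglia and endothelial cells, expressed as relative marker scores. Leave progenitors out of the promised table, and treat their score as exploratory unless it closely follows more selective genes such as PDGFRA after accounting for the other five.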